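Equal plaque counts can tempt a hasty reader to call a bacterial defense gene useless. Yet phages may make just as many of these clearings in a bacterial lawn while multiplying much less, probably because a reduced brood still makes a plaque.

Similarly, cells that lose most of the receptor US28 can keep much of its signal, probably because a little receptor nearly saturates the machinery downstream. In both cases, the output understates the loss behind it.

Exercise.

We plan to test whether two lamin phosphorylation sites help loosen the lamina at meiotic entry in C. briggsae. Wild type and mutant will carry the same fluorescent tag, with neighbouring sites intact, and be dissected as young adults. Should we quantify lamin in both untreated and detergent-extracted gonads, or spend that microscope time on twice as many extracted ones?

Solution. Extraction asks only whether lamin comes away, and an outcome so easily reached can survive a large loss of activity. Like the few progeny or the scarce receptor, phosphate on neighbouring sites may suffice, making the mutated pair look dispensable however many gonads are scored.

In C. elegans, a two-site mutant extracts much like wild type but largely lacks the meiotic fall in rim-to-interior lamin ratio. In C. briggsae this is only a suspicion, so quantify both preparations. Measure that ratio, background subtracted, in equatorial confocal planes of untreated gonads. Divide each gonad's transition-zone average by its mitotic average. Confirm that wild type falls below 1, then test whether the mutant lies closer to 1.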